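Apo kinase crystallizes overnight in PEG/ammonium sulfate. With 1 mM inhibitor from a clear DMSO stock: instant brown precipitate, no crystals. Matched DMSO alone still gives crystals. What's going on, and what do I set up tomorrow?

Most likely the inhibitor is crashing out. DMSO loses its solvent power once diluted into PEG and sulfate, and your control shows the kinase tolerates it. Less likely, the compound is precipitating the protein, through aggregation, a pH shift or residual metal from synthesis.

Tomorrow, first repeat the drop with inhibitor and buffer but no protein. The same precipitate implicates solubility. If it needs protein, spin the mixture, run pellet and supernatant on a gel, and check the pH. Stronger buffer fixes a pH shift, while protein loss even near equimolar inhibitor justifies trying repurified compound.

For the main experiment, change the stock solvent. Dissolve dry inhibitor at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µL per 2 µL drop. The surfactant probably keeps it dissolved in micelles. This may not suit your system, so include inhibitor-free and protein-free controls, and confirm binding with an omit map.

Also dilute some kinase to 1 mg/mL, add two to three equivalents of inhibitor with DMSO below 2%, and leave it on ice for two hours. Concentrate to your usual level, spin hard, and set a grid at 70 to 110% of your normal PEG concentration. Streak seed half the drops from apo crystals.

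Alongside, soak some apo crystals in reservoir with 0.1 and 0.5 mM inhibitor, for two hours and overnight. A little compound precipitate is harmless there. Include inhibitor in the cryoprotectant.

If the complex stays soluble but will not crystallize, and soaked crystals crack, the inhibitor has probably changed the kinase's conformation, so screen the complex afresh.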